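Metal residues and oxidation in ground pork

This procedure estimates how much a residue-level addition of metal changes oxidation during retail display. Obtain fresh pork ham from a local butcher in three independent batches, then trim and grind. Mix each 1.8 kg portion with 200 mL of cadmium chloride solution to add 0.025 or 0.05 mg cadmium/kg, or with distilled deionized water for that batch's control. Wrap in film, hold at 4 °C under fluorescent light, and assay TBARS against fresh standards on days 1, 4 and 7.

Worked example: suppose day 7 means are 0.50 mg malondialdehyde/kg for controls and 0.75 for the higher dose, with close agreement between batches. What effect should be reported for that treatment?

I'll start with what the assay sees, which is pink colour near 532 nm after heating with thiobarbituric acid. Malondialdehyde produces it, but other aldehydes, pigments and turbidity can contribute, and some forms during the heating itself. Could the additive create that signal without changing oxidation in the meat? The higher dose is about 0.44 micromoles of cadmium per kilogram, while the extra 0.25 mg of malondialdehyde is about 3.5 micromoles. Cadmium is colourless and does not redox cycle, so I can't see it mimicking eight times its own amount of analyte. The accompanying chloride is trivial beside what pork already contains.

Next I wonder about haem iron, grinder residues, added water and light, all of which can influence oxidation. If cadmium did nothing, these would still raise TBARS over the week, but both portions should finish near 0.50 because they share the batch, grinding and water addition. A consistently brighter shelf position or longer mixing could open a gap, but it would have to favour the treated portion similarly in all three batches, and nothing described suggests that.

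I do find the effect large for so little cadmium, since muscle thiols greatly outnumber it. Any action would presumably be indirect, perhaps through antioxidant enzymes. That makes me reluctant to name a mechanism, and interested in whether the lower dose and day 4 follow the trend, but it doesn't invalidate the matched comparison.

I would report that adding 0.05 mg cadmium/kg as cadmium chloride increased day 7 TBARS by 0.25 mg malondialdehyde equivalents/kg, from 0.50 to 0.75. That is a 50% increase over the water control under lit storage at 4 °C, with the confidence interval calculated from the three within-batch differences.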